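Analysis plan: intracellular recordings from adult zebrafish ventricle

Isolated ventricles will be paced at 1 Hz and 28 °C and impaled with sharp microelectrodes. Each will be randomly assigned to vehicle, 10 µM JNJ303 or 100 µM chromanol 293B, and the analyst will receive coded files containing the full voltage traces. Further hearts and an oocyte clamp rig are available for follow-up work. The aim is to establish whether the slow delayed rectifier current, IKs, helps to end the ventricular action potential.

Longer action potential duration (APD) will not by itself count as evidence of IKs. JNJ303 barely blocks zebrafish Kv7.1/KCNE1, with an IC50 above 100 µM, yet 10 µM can lengthen APD80 by roughly 15%, probably through another target. Attribution will therefore rest mainly on steps 2 and 3.

1. We will measure APD at 25, 50, 80 and 90% repolarization, averaging about ten beats, at baseline and at 10, 20 and 30 minutes. Changes will be compared with time-matched vehicle, since drift can approach a small drug effect.

2. We will calculate APD80 − APD25 in milliseconds for each heart. This estimates phase 3, which IKs block should lengthen. We expect chromanol to extend it and JNJ303 to delay early repolarization instead.

3. In further hearts, we will block IKr with 10 µM E4031 for 30 minutes, confirm a stable new baseline, and add the test drug with E4031 maintained. Percentage prolongation from that baseline should exceed the effect of the drug alone if IKs supplies reserve. A rough doubling is a guide for chromanol, whereas no increase is expected for JNJ303.

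4. We will calculate APD25/APD80, which should fall with IKs block. IKr block also lowers it, so shape alone cannot separate the two.

5. We will check potency in oocytes expressing zebrafish Kv7.1 with and without zebrafish KCNE1, because native channels may largely lack that subunit. Any activator added later will be checked likewise.

IKs will be credited only when waveform, reserve and channel results agree. An early delay with unchanged phase 3 will be reported as suggesting another target. Our expectations rest on few hearts, so we will give confidence intervals to show whether a small phase 3 effect could have been missed. Conclusions will not extend to embryos, other species or adrenergic stimulation.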